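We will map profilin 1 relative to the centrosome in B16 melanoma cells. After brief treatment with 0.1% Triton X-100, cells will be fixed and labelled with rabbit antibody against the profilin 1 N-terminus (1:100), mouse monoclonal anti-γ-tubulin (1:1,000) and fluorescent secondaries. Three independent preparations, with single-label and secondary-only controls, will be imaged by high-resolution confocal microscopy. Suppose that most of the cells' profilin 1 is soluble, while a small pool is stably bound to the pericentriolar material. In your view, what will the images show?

Consider what a profilin molecule experiences when the Triton arrives. The plasma membrane opens within seconds, and a soluble protein of about 15 kDa, free or attached to an actin monomer, rapidly diffuses away. A molecule stably bound to the pericentriolar material stays on a scaffold that tolerates mild detergent, and is then fixed beside γ-tubulin. The extraction thus removes the background that would otherwise hide your small pool.

The bound molecules could dissociate once their soluble partners are gone, but that would require release within the brief interval before fixation. This would matter for a rapidly exchanging pool, whereas you have specified a stable one. Keeping the extraction short and consistent should be sufficient.

The antibody also deserves a thought, because some rabbit sera stain centrosomes on their own, and an N-terminal antibody might recognise profilin 2. Your controls address bleed-through and secondary binding, but not primary specificity. Still, profilin 2 is mainly neuronal and probably minor here, and nothing suggests that this antibody has centrosomal reactivity. Either would have to rival the real bound pool to alter the picture. Loss of staining after profilin 1 depletion would confirm its identity.

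I expect a distinct profilin 1 focus overlapping or closely surrounding the one or two γ-tubulin spots in each cell, against a much depleted cytoplasm with perhaps some faint residual staining. That will correctly locate the bound pool at the centrosome. Its prominence will reflect the extraction, so it will not tell you what fraction of total profilin resides there.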